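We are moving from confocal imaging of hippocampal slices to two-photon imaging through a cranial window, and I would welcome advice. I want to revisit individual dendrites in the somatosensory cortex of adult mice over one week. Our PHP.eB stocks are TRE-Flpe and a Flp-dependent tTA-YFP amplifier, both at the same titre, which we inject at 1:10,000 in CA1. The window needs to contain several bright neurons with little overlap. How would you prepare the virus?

Most people would reuse the CA1 mixture, perhaps diluting it for a cleaner background. That risks an empty window, because cortical neurons need more driver to start the feedback loop, and activation drops nonlinearly with genomes per cell. Start near 1:300 by mixing 3 µl of amplifier, 1 µl of hundredfold-diluted driver and 1 µl of diluent. Test 1:100 and 1:1,000 alongside it, holding the amplifier constant. After three weeks, choose whichever gives separable dendrites just outside the injection centre, and use that ratio for your imaging cohort.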